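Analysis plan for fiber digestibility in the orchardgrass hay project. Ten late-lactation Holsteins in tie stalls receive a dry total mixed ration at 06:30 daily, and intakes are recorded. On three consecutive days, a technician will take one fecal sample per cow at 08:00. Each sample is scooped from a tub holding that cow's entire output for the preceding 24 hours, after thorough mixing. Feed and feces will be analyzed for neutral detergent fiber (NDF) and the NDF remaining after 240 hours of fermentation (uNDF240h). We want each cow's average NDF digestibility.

Calculate digestibility as usual, using dry matter concentrations, and average each cow's three days:

NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

Collection time matters for fresh grab samples. With this feeding routine, their uNDF240h and calculated digestibility tend to be lowest 0–4 hours after feeding and near their peak at 12 hours, so one would sample at 8 hours, or at both 12 and 24. Our scoops come from a whole day's mixed output, which already includes both extremes. The 08:00 collection stands without adjustment.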